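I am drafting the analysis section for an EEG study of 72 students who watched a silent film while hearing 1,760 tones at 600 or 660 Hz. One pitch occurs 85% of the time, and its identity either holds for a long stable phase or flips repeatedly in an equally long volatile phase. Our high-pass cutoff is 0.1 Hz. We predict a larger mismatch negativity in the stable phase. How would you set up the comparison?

Make your primary analysis admit tones after just two identical predecessors. Throughout both phases, a pitch change after at least two is a deviant, and the third tone in a run is a standard.

The customary five would leave you 50–60 trials per cell. That is plenty for the MMN, but with drift surviving your filter, the smaller phase effect could easily go undetected. Two nearly doubles the count, which you should confirm from your stimulus logs.

Two is not a proven optimum, so also report the estimate and interval under five.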